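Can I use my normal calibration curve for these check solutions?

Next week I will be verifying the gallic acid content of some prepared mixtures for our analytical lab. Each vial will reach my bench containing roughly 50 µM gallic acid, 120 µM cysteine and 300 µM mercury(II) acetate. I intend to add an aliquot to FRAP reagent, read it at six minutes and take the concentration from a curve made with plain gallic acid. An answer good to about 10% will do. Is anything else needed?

Best answer: Your normal curve is fine for these vials.

The cysteine deserves a second look, because free cysteine makes gallic acid read much too high in FRAP. Two moles per mole of phenol give roughly twice the signal, although cysteine produces little color by itself. Subtracting a cysteine blank would leave most of that error in place.

However, the effect needs free thiol, and yours will be bound. Dividing 300 µM mercury(II) acetate by 120 µM cysteine gives 2.5, exactly the ratio used to mask a thiol, and the mercury will be there before the reagent. In a prepared mixture like this, that brings the reading within about 10% of gallic acid alone. Don't add extra for good measure, as a higher ratio causes turbidity.

An extract would call for a cysteine spike to confirm the masking, and a total that included the thiol would call for CUPRAC on mercury-free material. Your job needs neither. Read at six minutes, use the plain gallic acid curve, and collect everything as toxic mercury waste.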